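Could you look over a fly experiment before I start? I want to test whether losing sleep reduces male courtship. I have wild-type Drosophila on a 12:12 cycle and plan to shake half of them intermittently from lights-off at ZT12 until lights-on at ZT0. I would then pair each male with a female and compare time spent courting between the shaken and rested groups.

Extend the shaking to 16 hours. Your overnight schedule will probably leave courtship nearly normal. Twelve hours over ZT16-ZT4 reduces it, but 16 hours produces a severe deficit.

Run three groups and test them together around ZT4.5: undisturbed, shaken ZT12-ZT4 for 15 seconds each minute, and shaken ZT20-ZT4 for 30 seconds each minute. Both treatments deliver four hours of agitation and finish together, so much better courtship after the shorter one points to prolonged sleep loss over mechanical stress. Pilot this first, because the timings have little testing across strains.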